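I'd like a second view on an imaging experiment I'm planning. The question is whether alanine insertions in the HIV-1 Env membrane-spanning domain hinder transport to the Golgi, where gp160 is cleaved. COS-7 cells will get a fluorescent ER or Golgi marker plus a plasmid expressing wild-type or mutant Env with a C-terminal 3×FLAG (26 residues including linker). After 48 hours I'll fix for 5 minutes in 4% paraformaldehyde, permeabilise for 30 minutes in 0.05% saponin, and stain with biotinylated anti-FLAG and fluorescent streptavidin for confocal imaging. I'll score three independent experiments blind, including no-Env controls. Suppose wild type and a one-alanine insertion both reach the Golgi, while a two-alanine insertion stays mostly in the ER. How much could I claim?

Your staining has to detect Env fairly in both compartments, so I'd look at the saponin first. It relies on cholesterol, opening the plasma membrane well and the cholesterol-poor ER less reliably. That could matter for a luminal epitope, but Env's C terminus faces the cytosol in both ER and Golgi, so opening the plasma membrane is enough. Keep saponin in the staining solutions, since its effect is reversible.

The tag could also alter trafficking or processing. C-terminal tagging works best when the terminus isn't needed for folding or ER export, and Env largely meets that condition. Its folding ectodomain and cleavage site are across the membrane, and roughly 150 tail residues separate the tag from your insertions. The usual 3×FLAG ending also creates no dilysine retrieval signal. To mislead you, the tag would have to retain the two-alanine mutant while sparing both wild type and a mutant differing by just one residue. That is much less likely than an effect of the insertion itself.

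Finally, streptavidin detects endogenous mitochondrial biotin, which could be mistaken for cytoplasmic Env staining. It would have to rival the signal from overexpressed, triple-tagged protein, and your no-Env controls will show whether it does. It also wouldn't explain the selective loss of Golgi signal in clearly expressing cells.

You could claim that the two-alanine insertion impairs Env's transport to, or accumulation in, the Golgi in COS-7 cells, while one alanine is tolerated at this resolution. That would plausibly explain reduced gp160 cleavage, although you'd need a gp160/gp41 blot to show the cleavage defect. Images at 48 hours won't distinguish slow ER exit from retrieval, establish a complete block, or tell you whether folding, trimerisation or helix orientation is responsible. With those limits, the trafficking conclusion stands.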